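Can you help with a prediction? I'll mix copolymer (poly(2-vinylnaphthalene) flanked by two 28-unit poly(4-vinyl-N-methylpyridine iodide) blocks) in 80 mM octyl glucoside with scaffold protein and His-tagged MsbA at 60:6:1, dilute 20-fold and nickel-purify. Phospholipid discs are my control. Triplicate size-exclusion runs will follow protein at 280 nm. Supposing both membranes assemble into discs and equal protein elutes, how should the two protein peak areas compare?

Let's follow everything that reaches the detector. Dilution drops octyl glucoside to 4 mM, below its critical micelle concentration, and discs assemble. Nickel purification removes most empty discs and free polymer, but the polymer surrounding MsbA stays with it through size exclusion. Phospholipids barely absorb at 280 nm, whereas every naphthalene unit does.

Is that enough to matter? We have ten chains per scaffold, or nominally twenty per disc. The central block's length isn't given, so let's assume roughly 20 to 40 units, each absorbing around 4,000 M⁻¹ cm⁻¹. That gives roughly 1.5 to 3 million per disc, against roughly 140,000 for an MsbA dimer and two scaffolds. Just one or two retained chains would double the signal, so even substantial polymer loss during purification would not make it negligible.

We should therefore expect a much larger peak from the polymer discs despite equal protein, roughly tenfold or more depending on block length and incorporation, and possibly saturating the detector. That peak mostly reports polymer, so it cannot establish protein yield or coelution by itself. We should run a polymer-only absorbance spectrum and quantify MsbA and scaffold across the fractions by SDS-PAGE against standards.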